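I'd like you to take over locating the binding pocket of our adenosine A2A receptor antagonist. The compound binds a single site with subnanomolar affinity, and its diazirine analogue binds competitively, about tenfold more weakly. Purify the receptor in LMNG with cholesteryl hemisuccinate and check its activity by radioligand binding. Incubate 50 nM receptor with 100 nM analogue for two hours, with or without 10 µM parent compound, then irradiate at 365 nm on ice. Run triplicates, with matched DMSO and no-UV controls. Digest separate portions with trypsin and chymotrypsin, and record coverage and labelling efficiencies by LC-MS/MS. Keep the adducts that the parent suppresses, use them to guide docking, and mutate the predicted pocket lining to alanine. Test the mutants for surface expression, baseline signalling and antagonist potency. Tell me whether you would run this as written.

Occupancy is the first thing I would check. The analogue should have an affinity of a few nanomolar, so 100 nM ought to nearly saturate 50 nM receptor despite depletion. The parent has a hundredfold concentration advantage and binds about ten times more tightly, so competition should be essentially complete. Both samples contain antagonist-bound receptor, which makes unequal stability during incubation unlikely.

Could suppression arise for the wrong reason? The parent might absorb some ultraviolet light, but at 10 µM over a short path that should be minor. Displacement roughly doubles the free analogue, which would increase background labelling in the competed sample and work against false positives. Detergent micelles should greatly outnumber receptors, so I doubt the parent would block nonspecific contacts wholesale. Diazirines favour certain residues and membrane peptides can escape detection, but two proteases, recorded coverage and subsequent mutagenesis make that tolerable for locating a pocket.

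The comparison between mutant and wild-type receptors is less secure. Antagonist potency in a signalling assay is measured against an agonist, and the likely pocket is also where that agonist binds. An alanine substitution can therefore weaken the agonist as well. At a fixed agonist concentration, the antagonist would then face less competition and look more potent, potentially concealing a real loss of binding. Changes in coupling or receptor reserve could shift apparent potency in either direction. Normal surface expression and baseline signalling would not exclude this, because neither establishes how the mutant responds to agonist. I could end up accepting or rejecting a docking pose because of the wrong ligand's contacts.

I would run the labelling and docking as written, with one change to validation. For each mutant and wild type, I would collect full agonist curves at several equilibrated antagonist concentrations and compare antagonist affinities by Schild analysis, treating unresponsive mutants as uninterpretable. I am fairly confident that the labelling design is sound, and that simple potency shifts would carry a real risk of misassigning pocket residues.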